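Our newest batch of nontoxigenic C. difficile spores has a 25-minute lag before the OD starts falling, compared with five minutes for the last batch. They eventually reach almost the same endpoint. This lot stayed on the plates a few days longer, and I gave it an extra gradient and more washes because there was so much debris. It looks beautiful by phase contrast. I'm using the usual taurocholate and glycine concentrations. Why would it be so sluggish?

My best bet is that the extra cleaning removed something that was helping the old batch along, most likely calcium. It's a co-germinant that works synergistically with glycine, and debris and medium can carry it into the assay. Cleaner spores may have to wait for the first germinators to release their own calcium, which would give a long lag with much the same endpoint.

These are the causes I'd consider, in order:

- The spores have less calcium carried over. Try adding 0.5 to 1 mM CaCl2 in HEPES or Tris, since phosphate precipitates it. If that restores the speed, include a defined amount for every batch, unless calcium dependence is what you're measuring.
- The longer time on plates produced more mature, less responsive spores. Try 65°C for 20 to 30 minutes before the assay, although the benefit varies with strain, and fix the harvest day in future.
- Some gradient medium remains. This is less likely after your extra washes, but three to five more in water should clear it.

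You can separate these on one plate. Run the new spores untreated, with calcium, heated and rewashed, alongside the old batch with and without calcium if you have any left. Match the starting OD, since spore density affects how much calcium is released, and use one fresh germinant mix at 37°C. Include taurocholate plus calcium without glycine, to see how much calcium does alone.

Calcium may speed up both lots, so look for the gap between them closing. More washing should help if residue is the problem, but do nothing or make things worse if you've removed a helper. The most direct check is to give some old spores the extra gradient and washes and see whether they acquire the lag.

If nothing closes the gap, compare colony counts on taurocholate agar with a microscope count. Normal recovery means the lot is fine for plating and endpoint work, but for kinetics I'd make another using the original schedule.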